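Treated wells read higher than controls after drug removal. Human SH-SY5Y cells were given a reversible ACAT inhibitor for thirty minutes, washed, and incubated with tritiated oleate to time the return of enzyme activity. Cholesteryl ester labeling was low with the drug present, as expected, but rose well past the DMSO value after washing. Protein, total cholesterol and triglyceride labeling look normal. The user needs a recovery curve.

Oleate labeling in a living cell reports how much cholesterol ACAT can reach as well as how much ACAT is active. A block as short as five minutes lets that cholesterol build up, and the enzyme works through the backlog once the drug leaves. The high reading is real flux, but even the time at which it crosses the control value can precede full enzyme recovery.

Normal total cholesterol does not exclude this cause, because the affected pool is small and local. Rescaling to protein or triglyceride will not help either. The remedy is to repeat the experiment with the enzyme extracted and cholesterol supplied in uniform excess.

1. Set up drug and DMSO triplicates in six-well plates. Take one set before washing, wash the rest identically, and stop them at 15, 30, 60, 90 and 120 minutes.
2. Dissolve each monolayer in 75 µL of 2.5% CHAPS, 1 M KCl, 1 mM EDTA and 50 mM Tris containing protease inhibitors. Save an aliquot for protein.
3. Pipette 10 µL into 100 µL of mixed micelles (9.3 mM taurocholate, 11.1 mM phosphatidylcholine, 1.8 mM cholesterol). Vortex, then hold on ice for five minutes.
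4. Start the reaction with about 10 nmol albumin-complexed radioactive oleoyl-CoA. Give every tube exactly ten minutes of shaking at 37°C.
5. Quench with chloroform:methanol (2:1), and add 50 µg carrier cholesteryl oleate. Resolve the extract by TLC using 90:10:1 petroleum ether:diethyl ether:acetic acid, and count the cholesteryl ester.
6. Divide blank-subtracted dpm by (dpm per pmol × minutes × mg protein in the tube). Plot this as a percentage of DMSO at the same time.

The curve should now approach 100%, provided the reaction is linear with time and protein. If it still overshoots, test whether cholesterol is saturating and whether ACAT abundance has risen. If unwashed samples lack dose-dependent inhibition, dilution may be releasing your compound. K-604 inhibition carries through, but other drugs need testing. If activity remains low, bear in mind that tightly binding, hydrophobic inhibitors can resist many hours of washing.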